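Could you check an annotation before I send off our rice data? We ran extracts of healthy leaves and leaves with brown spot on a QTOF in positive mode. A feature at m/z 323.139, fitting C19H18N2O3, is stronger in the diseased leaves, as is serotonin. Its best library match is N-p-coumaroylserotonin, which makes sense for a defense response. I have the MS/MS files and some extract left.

Accepting that name now could put an oxygen on the wrong half of the molecule. In beer from Fusarium-infected malt, a cinnamoyl isomer can also rise with serotonin and give a similar spectrum, so check your rice feature's acyl ion. Coumaroyl gives m/z 147.044, leaving 176.095 for serotonin when subtracted from the precursor. Cinnamoyl gives 131.049, leaving 192.090, which places the extra oxygen on the amine. Then spike authentic coumaroylserotonin into your extract. If your feature elutes separately and gives 131.049, report a putative oxygenated cinnamoyl-serotonin derivative, with the amine unconfirmed.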